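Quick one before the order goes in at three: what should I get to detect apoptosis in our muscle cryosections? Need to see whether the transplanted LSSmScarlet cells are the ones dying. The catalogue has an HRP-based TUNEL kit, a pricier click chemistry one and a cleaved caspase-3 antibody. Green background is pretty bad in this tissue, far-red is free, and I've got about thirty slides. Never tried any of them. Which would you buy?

I'd buy the cleaved caspase-3 antibody, plus a far-red secondary such as Alexa Fluor 647. It's more specific for apoptosis, and the gentle staining should preserve your LSSmScarlet. Avoid the HRP kit, since even a mild 0.3% peroxide block can wipe out this reporter's fluorescence, and DAB would obscure any that remained. The click kit's copper can also damage fluorescent proteins.

Choose a rabbit monoclonal validated for frozen sections, and 100 microlitres will cover thirty slides. Start at about 1:400 overnight at 4°C in 5% serum with 0.1 to 0.3% Triton, then use the secondary at 1:500 for an hour, with DAPI. Skip any peroxide block on the datasheet, as it's only needed for HRP detection. Try two slides first, alongside a no-primary control and spleen or thymus as a positive.

Check an unstained section for the reporter before three if you can, exciting at 470 to 488 nm and collecting near 600 nm. If it's weak, or the muscle was frozen unfixed, add a non-rabbit anti-RFP that recognises mScarlet and a red secondary. Dying cells can lose their reporter, so your counts may run low.

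Caspase-3 will miss necrosis, which is common in the first days after transplantation. If you want cell death more broadly, get a TUNEL kit with a direct far-red label. Failing that, use the far-red click kit and photograph the reporter beforehand.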